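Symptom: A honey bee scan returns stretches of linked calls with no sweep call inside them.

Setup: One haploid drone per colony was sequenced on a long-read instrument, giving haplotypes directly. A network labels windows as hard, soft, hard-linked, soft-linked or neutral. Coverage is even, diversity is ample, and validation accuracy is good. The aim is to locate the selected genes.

Likely cause: The training sweeps all reached fixation, but some real ones have not. However haplotypes are obtained, an unfinished hard sweep leaves one common haplotype among varied others, resembling a finished sweep's flank. It is usually labeled linked and seldom soft, so recentering the window or searching the soft calls will not help much.

Fix: Retrain with nine classes, adding partial hard, partial soft and a linked version of each.

1. Simulate about 2,000 regions per class under the bees' history, with 11 subwindows. Select centrally, or in a random flank for linked classes.
2. End partial sweeps at frequencies of 0.20 to 0.99, and start soft sweeps at up to 0.20.
3. Reproduce your missing sites and mispolarization rate.
4. Compute diversity, frequency-spectrum, linkage, iHS and SAFE summaries. Normalize across subwindows, group related rows, and fit a convolutional network.

Verify: Most partial hard sweeps should now be recovered, with little loss on the original classes. Reports are mixed, so compare both models' held-out confusion matrices. Balancing selection and introgression can also trigger partial calls.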